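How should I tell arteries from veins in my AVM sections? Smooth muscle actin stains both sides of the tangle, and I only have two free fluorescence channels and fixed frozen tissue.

I'd use your two channels for connexin 40 (arterial) and endomucin (venous and capillary), keeping smooth muscle actin on the adjacent section. Draining veins muscularise under high flow, which is why actin stains both sides.

- Titrate on normal pial vessels first, starting around 1:200 overnight at 4°C. If connexin 40 works poorly after fixation, try SOX17 with gentle citrate retrieval.
- Follow vessels outwards through serial sections, because markers are most reliable away from the tangle.
- Settle doubtful large vessels with an elastin stain on a neighbouring section, which costs no channel. A distinct, wavy internal elastic lamina favours an artery.

Expect mixed or absent markers within the nidus, and score those vessels as indeterminate, since disturbed identity is part of the disease.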